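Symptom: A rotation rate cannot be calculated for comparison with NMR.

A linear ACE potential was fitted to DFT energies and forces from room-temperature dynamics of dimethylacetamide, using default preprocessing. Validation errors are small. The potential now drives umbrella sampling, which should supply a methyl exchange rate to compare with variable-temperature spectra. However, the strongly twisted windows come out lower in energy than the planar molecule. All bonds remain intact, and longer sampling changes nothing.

Check whether preprocessing removed the mean energy. Doing so puts free atoms level with the molecule, which can turn an unsampled barrier into a dip without any reaction.

Calculate each element's isolated-atom energy in its ground spin state, using the training settings. Lock the one-body terms to these values, so that their sum is subtracted exactly once from each total energy. Refit energies and forces without centering or an intercept, accepting slightly worse validation errors. This remedy has had limited testing, so confirm the barrier with DFT before calculating a rate.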